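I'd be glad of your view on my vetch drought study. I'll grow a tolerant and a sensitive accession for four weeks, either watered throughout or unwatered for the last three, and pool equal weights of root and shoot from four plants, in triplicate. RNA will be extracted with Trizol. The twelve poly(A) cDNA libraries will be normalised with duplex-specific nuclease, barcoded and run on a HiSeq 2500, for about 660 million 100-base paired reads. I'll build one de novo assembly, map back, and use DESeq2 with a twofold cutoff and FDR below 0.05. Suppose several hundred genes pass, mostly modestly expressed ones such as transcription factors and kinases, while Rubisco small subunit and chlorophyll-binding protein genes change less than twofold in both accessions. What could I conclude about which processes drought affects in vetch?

Three weeks without water would normally depress photosynthetic transcripts, so the steady Rubisco and chlorophyll-binding genes make me wonder whether the counts track RNA levels. Ordinary mapping biases largely cancel when the same transcript is compared across samples, but duplex-specific nuclease normalisation doesn't. Abundant cDNAs reanneal fastest and get digested, so the more of a transcript a library starts with, the more it loses. A severalfold drop in Rubisco could shrink below your cutoff, as could strong induction of an abundant dehydrin.

Rarer transcripts escape much of that digestion, which would explain a list dominated by kinases and transcription factors. Even their ratios can shift as the rest of each library is depleted. DESeq2 can't undo this, and replicates will share the distortion.

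So you would have candidates to check by qPCR on the original RNA, but you couldn't conclude that drought mainly affects signalling or spares photosynthesis. To learn which processes respond, sequence twelve non-normalised libraries, and use normalised material only to help build the assembly.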